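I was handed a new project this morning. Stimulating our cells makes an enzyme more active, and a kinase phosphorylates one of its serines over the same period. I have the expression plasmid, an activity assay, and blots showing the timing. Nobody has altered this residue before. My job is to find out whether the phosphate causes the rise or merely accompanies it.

My instinct is to order the alanine mutant, but what would a flat response mean? If alanine kills the enzyme, I would see no rise whether or not the phosphate matters. I need a mutant that works normally at rest.

At PLD1 Ser-505, alanine reportedly abolishes basal activity while the bulkier glutamine preserves it. That is only one site, and the cause is unknown, so I will make both and let my assay decide.

I will measure unstimulated cells at matched expression and calculate (mutant − vector)/(wild type − vector). Without that subtraction, endogenous enzyme could make a dead construct look alive. I want a value near one, allowing for replicate scatter, and I must choose before seeing stimulated data. If both fail, I cannot separate damage from a resting requirement for phosphate.

Then I can stimulate, recording absolute activity and fold change. A lost rise counts if the kinase still turns on and the mutant's phosphorylation drops. I will also include a catalytically inactive control and try glutamate as a possible mimic.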